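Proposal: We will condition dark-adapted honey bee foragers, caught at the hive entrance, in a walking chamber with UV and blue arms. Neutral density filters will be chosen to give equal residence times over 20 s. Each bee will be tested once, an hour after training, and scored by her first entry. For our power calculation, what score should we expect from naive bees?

Review: Your calibration uses an aggregate, and your score is only one contributor to it. Aggregates can look featureless when their contributors behave differently. In genomics, a DNA-binding protein important in one cell type can go undetected when a whole tissue's regions are analysed together.

Residence time likewise blends entering with lingering. Bees linger in UV, which probably masks a deficit of entries, so assuming one half would make innate choices look learned.

Expect only about a third to enter UV first, because equalising time filters it down until it loses that contest. Please choose filters by first entry at the test's duration, trying several ratios and validating the 50% point on fresh bees. Plot occupancy each second too, and base the calculation on measured controls with matching light exposure.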